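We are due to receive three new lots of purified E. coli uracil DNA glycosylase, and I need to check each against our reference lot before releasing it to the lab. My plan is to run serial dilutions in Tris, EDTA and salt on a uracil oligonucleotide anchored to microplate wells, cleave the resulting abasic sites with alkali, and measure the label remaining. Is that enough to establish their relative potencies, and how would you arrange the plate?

The standard approach is to compare dilution curves in plain buffer, and its weakness appears when the sample is a crude extract. HepG2 nuclear extract, for example, blocks uracil excision from immobilized DNA, so it reads low despite holding plenty of active enzyme, and heavier loads read lower still. That assay needs 1 µg/ml herring sperm DNA in samples and standards.

All four of your samples are purified enzyme, so no extract enters the wells to cause that block. Purified UDG works with or without herring sperm DNA, and your plan is sound.

1. Coat the whole plate from one preparation of substrate, so that every lot meets the same amount of DNA.
2. Bring the four lots to the same nominal concentration and make twofold dilutions in your buffer. Cover the range from nearly complete cleavage to nearly none.
3. Run the dilutions in duplicate, arranged so that no lot sits only in edge wells. Include enzyme-free wells, and test the highest concentration of each lot on lesion-free oligonucleotide to check for contaminating nuclease.
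4. Give all wells the same incubation time and temperature, followed by the same alkali treatment and washes.
5. After subtracting the detection background, calculate the fraction cleaved as 1 − (sample signal ÷ enzyme-free signal).
6. Fit each curve and find the volume of original stock that gives half-maximal cleavage. Check that the curves are roughly parallel on a log scale. Relative potency is the reference volume divided by the new lot's volume.
7. Repeat with fresh dilutions, and compare the mean potency with acceptance limits that you set beforehand.

If one lot consistently needs twice the volume, you can take it to be half as potent. Run the comparison in the buffer you described, and release the lots that meet your limits.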